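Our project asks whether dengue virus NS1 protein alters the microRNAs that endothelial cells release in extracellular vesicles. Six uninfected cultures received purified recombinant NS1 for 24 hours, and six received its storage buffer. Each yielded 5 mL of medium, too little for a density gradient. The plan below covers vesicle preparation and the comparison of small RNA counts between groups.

Most people would first clarify the medium, precipitate the vesicles with polymer and sequence the RNA in the pellet. We will do exactly that.

This approach misleads when cultures release flavivirus particles. Virions then enter the pellet and contribute RNA to only one side of the comparison. Such medium calls for adding RNase A and heating at 56°C before precipitation, which opens the more fragile virions and digests their contents. Our cells received only a purified protein, so they make no virions. The treatment would risk vesicle cargo with no virion RNA to remove.

We will clarify each sample at 5,000 × g for 1 hour at 4°C, add ExoQuick-TC to the supernatant according to its instructions, and extract RNA from the drained pellet. Both groups will be represented equally in every extraction and library batch. We will normalise microRNA counts, compare groups with a negative binomial model, and control the false discovery rate at 5%. Findings will be attributed to a mixed vesicle preparation, since polymer also collects other RNA carriers.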